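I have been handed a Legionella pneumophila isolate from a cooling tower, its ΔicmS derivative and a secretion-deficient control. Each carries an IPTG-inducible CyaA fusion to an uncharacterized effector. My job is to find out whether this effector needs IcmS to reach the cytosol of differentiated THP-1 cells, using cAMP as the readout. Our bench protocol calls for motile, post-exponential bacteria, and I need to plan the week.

The harvest time needs the most thought. As ΔicmS cells enter stationary phase, ClpAP degrades DotL, the coupling protein of the Dot/Icm system. Export then drops even for effectors that have no use for IcmSW, so our protocol could make mine look dependent when it is not. Matching culture age and fusion levels would not help, since only the mutant loses DotL. Fortunately, Dot/Icm already works in growing cells, and IPTG will supply the fusion.

First, I will find the window for this isolate, whose timing I cannot assume. I will sample parent and mutant hourly from early exponential into stationary phase, record density, and blot equal cell amounts for DotL.

Second, I will prepare RalF fusions as independent controls and SdeA fusions as dependent controls, and choose an IPTG concentration that gives comparable, detectable expression across strains.

Third, I will induce in early exponential phase for about 2.5 hours and harvest in late exponential phase. Density must still be rising, and the mutant must have as much DotL as its parent. I will not wait for motility. The induction time is only a working choice, and I will start sooner if it would overrun the window.

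Fourth, I will wash the bacteria, spin equal numbers onto the cells, and measure cAMP after one hour.

Finally, taking the secretion-deficient strain as background, I will calculate relative export as (mutant cAMP − background) / (parent cAMP − background). RalF should be near one and SdeA far lower. Only then will a low value for my effector indicate dependence. If RalF falls despite equal expression, I will harvest earlier.

I have no reliable figure for how much a late harvest would distort the answer. Running RalF at both phases will tell me.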